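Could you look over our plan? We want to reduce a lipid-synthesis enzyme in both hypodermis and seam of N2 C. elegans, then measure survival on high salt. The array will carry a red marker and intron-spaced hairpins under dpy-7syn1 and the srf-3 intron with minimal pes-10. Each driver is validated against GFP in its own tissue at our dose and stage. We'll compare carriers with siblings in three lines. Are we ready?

Whenever local expression is meant to cover two tissues, I look for one that depends on an imported signal, because it may escape treatment. A hypodermal hairpin, apparently under dpy-7syn1, can leave seam GFP bright despite working systemic RNAi. That variant lacks the native promoter's weak seam activity, but why transport doesn't fill the gap is unknown. Reports on spread are mixed, so anyone relying on it should check with reporters.

Your design has no such dependence. The hypodermis transcribes one hairpin, the seam transcribes the other, and you know that both drivers silence where they are expressed. Nothing has to pass between the tissues. Go ahead with the injections, and compare carriers with their siblings on salt as planned.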